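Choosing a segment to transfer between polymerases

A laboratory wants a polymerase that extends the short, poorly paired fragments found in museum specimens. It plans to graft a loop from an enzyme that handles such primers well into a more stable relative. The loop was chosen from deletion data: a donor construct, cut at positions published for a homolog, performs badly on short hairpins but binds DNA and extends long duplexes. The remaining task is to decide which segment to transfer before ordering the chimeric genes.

A deletion measures the loss of every residue removed, including any ordered hinge residues that were annotated as part of the loop. If one of these positions the primer, its loss can account for nearly the whole defect. Grafting the flexible body would then transfer a segment that never caused the phenotype.

The existing controls leave this possibility open. An enzyme can bind DNA normally yet assemble its active site poorly, and a long duplex may remain usable without a contact that a hairpin requires. The donor therefore needs a set of constructs, designed together, that separates body from hinges.

1. Locate both deletion endpoints on a substrate-bound structure of the donor or a homolog, and mark nearby residues touching DNA. If no structure exists, mark conserved edge residues, especially arginine and lysine.
2. Remove only the disordered, variable interior, leaving every marked residue. This is the main test of the body.
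3. Return the suspect boundary residue, and nothing else, to the original deletion. Where there is no obvious candidate, shorten the deletion from each end in separate constructs.
4. Replace each suspect with alanine in the otherwise complete donor.
5. Titrate all constructs and wild type on the hairpin over about a thousandfold range, and compare the amounts needed for equal conversion. A single concentration can hide large differences.

An active interior deletion and add-back, together with an impaired point mutant, place the defect at the hinge. The data then give no reason to graft the body, and the next question is whether the recipient already has that contact. If a folded donor remains impaired with its hinges preserved, the body is a reasonable graft candidate. Its conserved residues should be tested in combination, since they can substitute for one another.

Direct evidence for single-residue rescue is limited, and some loop bodies do contribute. A hairpin result also need not hold for damaged DNA, so the comparison should be repeated on the intended substrate.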